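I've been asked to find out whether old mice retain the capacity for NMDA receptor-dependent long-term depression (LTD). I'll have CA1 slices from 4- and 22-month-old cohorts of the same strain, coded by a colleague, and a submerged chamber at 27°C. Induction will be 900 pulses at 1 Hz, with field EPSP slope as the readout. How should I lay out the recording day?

Observer bias is the obvious worry, but the coding covers that. What gives me pause is that I'd test aged tissue once, at an hour chosen by habit from younger preparations. Anything that gets there slowly looks, at an early test, like something that never will. Prion-infected slices from ordinary mice seem undamaged on a schedule adapted from faster, protein-overproducing slices, yet lose neurons weeks later.

My early test would be the customary short rest after slicing. If old slices become responsive later, I'd understate their LTD and call it lost, even with identical rest times.

In rats, 1 Hz LTD takes hours after dissection to develop, and longer with age. A clear deficit at four hours has largely gone by six. For mice that's only a suspicion, so I'll pilot it. I'll log dissection as zero, hold slices at 28–30°C, and test fresh ones from each age at 3–5, 5–7 and over 7 hours. I'll provisionally book the main trains for 5–7 hours, balanced across ages, and keep that window only if both curves have flattened.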